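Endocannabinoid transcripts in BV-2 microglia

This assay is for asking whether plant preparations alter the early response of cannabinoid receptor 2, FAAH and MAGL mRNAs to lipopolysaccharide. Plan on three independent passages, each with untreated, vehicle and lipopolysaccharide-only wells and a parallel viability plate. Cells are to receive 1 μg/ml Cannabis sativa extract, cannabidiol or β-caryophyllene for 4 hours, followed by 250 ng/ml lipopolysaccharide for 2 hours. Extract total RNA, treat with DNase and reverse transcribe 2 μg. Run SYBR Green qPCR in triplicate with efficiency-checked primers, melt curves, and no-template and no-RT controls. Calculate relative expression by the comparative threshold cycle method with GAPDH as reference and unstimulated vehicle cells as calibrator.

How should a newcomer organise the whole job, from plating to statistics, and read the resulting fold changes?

The comparative method measures each target against GAPDH, so a shift in GAPDH would move every result the opposite way. Lipopolysaccharide can raise glycolytic gene expression, but GAPDH mRNA is abundant and long-lived, and two hours of stimulation after brief, low-dose pretreatment is unlikely to move it appreciably. It is a reasonable reference here, and equal RNA input makes its steadiness visible in the raw Ct values.

For each passage, plate all conditions and the viability plate together, pretreat, stimulate and harvest at six hours. Process that passage's RNA as one batch, keeping its samples on one qPCR plate per gene. Check melt curves and negative controls, then average the technical triplicates.

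Calculate ΔCt as target minus GAPDH, subtract the same passage's unstimulated vehicle ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt). Analyse ΔCt by ANOVA with passage as a block (n = 3), comparing each pretreatment with lipopolysaccharide alone using Dunnett's test.

A value of 2 means doubled expression and 0.5 means halved. If lipopolysaccharide gives 0.4 and pretreatment gives 0.8, the preparation has partly prevented the fall.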